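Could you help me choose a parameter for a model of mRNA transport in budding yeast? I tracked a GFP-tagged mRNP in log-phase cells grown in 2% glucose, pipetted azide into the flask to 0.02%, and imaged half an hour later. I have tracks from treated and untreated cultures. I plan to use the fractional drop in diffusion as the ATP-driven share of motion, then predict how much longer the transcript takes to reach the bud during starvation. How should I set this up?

First, repeat the treatment with a washed culture alongside, because your parameter depends on how the azide arrives. Expect direct addition to cause roughly twice the slowing. It acidifies the cytosol more, which may explain the gap, so your model could credit ATP with a pH effect.

1. Split one culture. Dose half directly. Wash the rest five times in sugar-free medium, spinning for one to two minutes, and resuspend in 2% glucose with 0.02% azide.
2. Include untreated, starved and washed-then-refed cells at the same medium pH.
3. After 30 minutes, measure ATP by luciferase, cytosolic pH with calibrated pHluorin, and volume.
4. Image every 0.5 seconds for a minute. Take K as the ensemble mean square displacement slope over ten lags, and calculate 1 − K(treated)/K(untreated).
5. Separately match the acidification with potassium sorbate and any shrinkage with NaCl.

If either control reproduces the slowing, you cannot assign it to ATP. The size of the gap rests on few reporters, so use your own values. Calibrate the starvation prediction on starved cells, where crowding also appears to restrict motion.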